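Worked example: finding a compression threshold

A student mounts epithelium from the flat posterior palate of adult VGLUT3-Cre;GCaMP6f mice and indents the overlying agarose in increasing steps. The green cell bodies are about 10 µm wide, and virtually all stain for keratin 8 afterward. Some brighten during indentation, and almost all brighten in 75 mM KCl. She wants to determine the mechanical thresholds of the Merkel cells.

Attributing a calcium signal becomes difficult when the indicator is also expressed in other pressure-sensitive epithelial cells. This can happen with Atoh1-CreERT2 in the adult mouth, or among scattered gingival cells with VGLUT3-Cre. Here the labeled palatal cells carry keratin 8, the Merkel marker, so the student can treat them as Merkel cells and use the standard analysis.

She registers each movie, removes defocused frames, and outlines each cell body. After subtracting background, she calculates (F − F0)/F0, where F0 is the mean fluorescence before indentation. Cells that never return to baseline are excluded. Applying one response criterion throughout, she records each cell's threshold as the smallest displacement that raises its signal clearly above baseline noise.

Thresholds of a few hundred micrometers are reasonable beneath about a millimeter of agarose. She reports the gel thickness because these values describe probe travel. Cells that respond only to KCl are listed as viable but unresponsive over the tested range, and they may well be the majority.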